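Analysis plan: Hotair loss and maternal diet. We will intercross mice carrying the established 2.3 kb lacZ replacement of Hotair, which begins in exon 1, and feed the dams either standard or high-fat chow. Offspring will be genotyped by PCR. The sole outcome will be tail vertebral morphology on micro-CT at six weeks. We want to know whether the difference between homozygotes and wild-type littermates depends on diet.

This allele fails when its lacZ staining is used to locate Hotair expression. Here, genotype comes from PCR and the outcome comes from bone scans, so no measurement relies on the reporter. As a knockout, the allele works and produces the tail vertebra phenotype.

Scans will be scored blind to genotype and diet. We will model morphology on genotype, diet and their interaction, with litter as a random effect, and report the interaction with its confidence interval. The study will proceed with the existing line.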